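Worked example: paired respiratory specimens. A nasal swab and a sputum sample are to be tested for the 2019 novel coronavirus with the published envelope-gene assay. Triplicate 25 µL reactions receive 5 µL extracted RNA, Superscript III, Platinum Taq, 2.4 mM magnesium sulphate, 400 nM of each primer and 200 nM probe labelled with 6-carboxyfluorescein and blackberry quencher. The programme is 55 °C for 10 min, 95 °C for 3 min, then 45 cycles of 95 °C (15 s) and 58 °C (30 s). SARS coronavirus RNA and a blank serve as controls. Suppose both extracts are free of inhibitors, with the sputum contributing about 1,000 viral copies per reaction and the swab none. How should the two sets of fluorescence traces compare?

The three sputum reactions should give clear, closely grouped S-shaped curves, while the three swab reactions should stay at baseline through all 45 cycles. As a rough estimate, the sputum traces will cross the threshold around cycles 28–32, depending on the instrument and threshold setting. The SARS coronavirus control should also rise, because the assay targets an envelope sequence conserved between the two viruses, and the blank should stay flat.

The difference comes from how the signal is made. While the probe is intact, the quencher suppresses fluorescein emission. When Taq copies a template to which the probe is bound, it cleaves the probe and frees the dye. A thousand copies is roughly a hundred times the detection limit of a good assay of this kind, so every sputum well should amplify. Random sampling varies that input by only about 3%, and the replicates should agree to within roughly half a cycle. The swab supplies no template, so its probe remains quenched.

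Could the primers and probe react with one another over so many cycles and lift the swab traces? Primer dimers can form, but they ordinarily lack the probe's binding sequence and so go unseen in this chemistry. A false signal would require the probe itself to pair with an artefact stably enough at 58 °C to be cleaved cycle after cycle. Nothing here suggests that, and the blank contains the same oligonucleotides to check it.

The sputum is therefore read as envelope-gene RNA detected in three of three wells, and the swab as not detected, with no Ct value.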